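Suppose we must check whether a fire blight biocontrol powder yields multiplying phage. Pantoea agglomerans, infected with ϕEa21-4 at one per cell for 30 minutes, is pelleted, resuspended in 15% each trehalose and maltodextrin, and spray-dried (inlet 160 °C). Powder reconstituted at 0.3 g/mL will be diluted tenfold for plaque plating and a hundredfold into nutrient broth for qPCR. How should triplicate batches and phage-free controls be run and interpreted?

The protective sugars come along with the powder, so it is worth checking their dose. Reconstitution gives about 30% carbohydrate, including roughly 0.4 M trehalose, which could slow growth if the cells stayed there. Your broth dilution leaves only 0.3%, with about 4 mM trehalose, while the plating dilution leaves 3% before further dilution in agar. Osmotic or viscous inhibition would need far more than either assay retains.

A second concern is that qPCR counts genomes from dead cells and inactive phage. As a rough illustration, 10^9 copies per mL of reconstituted powder gives a broth baseline of 10^7, whereas a productive culture can reach 10^9 to 10^10, leaving ample room to see growth. Hosts should also be available: at one phage per cell, at least about 37% initially escape infection, and survivors can regrow and support further rounds.

Your plan should work. Prepare three independently infected and dried batches, each with a phage-free batch processed identically. Reconstitute and dilute promptly, count viable carriers, and plate serial dilutions beyond the first tenfold step on a susceptible lawn. Sample the broth for phage and carrier qPCR at zero, several hours and 24 hours. Plaques show surviving infectivity, from either free phage or infected cells, while a clear rise in phage copies, say tenfold or more in each batch, shows multiplication. Controls should show carrier growth without plaques or phage signal. Plaques without a qPCR rise would point to surviving phage with too few viable carriers.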